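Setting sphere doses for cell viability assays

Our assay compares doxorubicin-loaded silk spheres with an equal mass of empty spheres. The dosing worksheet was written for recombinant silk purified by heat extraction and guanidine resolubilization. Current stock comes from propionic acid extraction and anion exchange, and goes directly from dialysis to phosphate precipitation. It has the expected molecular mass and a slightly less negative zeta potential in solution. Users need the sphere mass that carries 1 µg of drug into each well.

1. Replace the worksheet's loading value with a measured one. Acid-extracted silk that skips guanidine can form spheres about twice as negative, carrying over half again as much doxorubicin. Adding extra spheres to compensate for the weaker soluble charge could therefore worsen an overdose.

2. Make spheres from both stocks together and read their zeta potentials in 10 mM NaCl, because assembly can reverse the charge ranking.

3. Incubate 1 mg of each overnight in 1 ml of aqueous doxorubicin at 25 µg/ml. Run rhodamine B separately, since a gain missing for this net-neutral dye points toward electrostatics.

4. Calculate loading in µg/mg as (starting concentration − supernatant concentration) × volume / sphere mass. Evidence for the route effect is preliminary, so a fixed correction factor is unsafe.

5. Divide 1 µg by that loading to obtain milligrams per well, and prepare the assay spheres under the same loading conditions. Match the empty control to this mass so that silk exposure is equal.

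6. Measure release in culture medium, because bound drug may not all reach the cells.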